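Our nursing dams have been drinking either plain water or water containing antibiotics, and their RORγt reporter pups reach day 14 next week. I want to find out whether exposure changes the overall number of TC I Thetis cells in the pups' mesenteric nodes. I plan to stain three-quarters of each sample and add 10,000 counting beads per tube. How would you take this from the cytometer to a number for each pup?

Count NCAM1+, MHCII-high cells whether or not the reporter is on, after narrowing to live, single, CD45+, lineage-negative, CXCR6− events. Multiply that count by 10,000, divide by beads acquired, and divide again by 0.75.

RORγt is scarce in TC I, so insisting on its signal normally hides two-fifths to half of them in such pups. Most stay hidden with fate mapping too. Antibiotics might also alter expression without altering abundance, which rules out simply doubling a reporter-positive count. Compare the totals, list both reporter fractions separately, and validate the gate if exposure causes inflammation.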